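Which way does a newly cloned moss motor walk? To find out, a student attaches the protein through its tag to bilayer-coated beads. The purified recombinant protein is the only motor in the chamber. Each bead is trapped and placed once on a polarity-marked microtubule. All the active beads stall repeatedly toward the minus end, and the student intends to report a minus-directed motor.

Start by asking what the unsampled surface could hold. A placement probes one small patch. With opposing motors present, that patch pulls plus-ward with probability p, so n independent placements all agree with probability pⁿ + (1−p)ⁿ. At n = 1 this equals one, which is why mixed preparations need lifting, tumbling and retesting.

Here every patch draws on the same single protein, so rotation has no second motor type to uncover. Verify the polarity marks, tally direction bead by bead, and report the motor as minus-directed under these conditions.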